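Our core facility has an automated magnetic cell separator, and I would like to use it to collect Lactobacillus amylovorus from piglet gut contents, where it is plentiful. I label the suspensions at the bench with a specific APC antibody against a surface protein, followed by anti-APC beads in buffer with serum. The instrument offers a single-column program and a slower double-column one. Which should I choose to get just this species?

Digest the labelled, bead-bound cells with trypsin before they enter the instrument, and start with the single-column program. A second column helps remove loose cells, but a bacterium attached to your target is likely to be retained both times. Trypsin can break that attachment while leaving the target fluorescent and magnetic.

After the bead incubation, wash in serum-free separation buffer at 13,000 × g for 5 minutes. Draw off the liquid carefully, because residual serum suppresses the enzyme. Disperse the pellet in about 500 µL of 0.25% trypsin-EDTA, warm it at 37 °C for 15 minutes, and run it promptly. Stagger the tubes so that none keeps digesting in the queue.

I cannot promise that your antigen will tolerate this, and the automated format needs checking. Run one sample with and without enzyme, collecting positive and negative fractions. With gates drawn from pure cultures, look for fewer dark events in the positive fraction and steady target numbers. Lost target calls for a shorter digestion. Use plating and sequencing too, as cytometry misses neighbours hidden in fluorescent clumps.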